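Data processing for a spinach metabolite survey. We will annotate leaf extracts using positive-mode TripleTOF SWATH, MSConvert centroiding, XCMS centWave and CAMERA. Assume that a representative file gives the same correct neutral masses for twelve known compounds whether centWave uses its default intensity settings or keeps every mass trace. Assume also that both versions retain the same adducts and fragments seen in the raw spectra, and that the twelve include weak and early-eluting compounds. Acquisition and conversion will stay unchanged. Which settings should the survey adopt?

The survey will adopt the default, `prefilter = c(3, 100)`.

This setting needs justification because, in centroided TripleTOF runs of standard mixtures and urine, it removes most adducts and fragments while leaving most [M+H]+ ions in place. CAMERA then cannot supply a neutral mass for half or more of the compounds detected. Had our only evidence been a good count of protonated ions, we would have started with the prefilter disabled.

The comparison described above supplies the evidence that matters. It covers both companion ions and correct masses, in our own material and through our own conversion route. It also includes weak and early-eluting compounds, so the agreement does not rest on late, well-separated peaks, for which losses are milder. Since the default preserves both measures, switching it off would enlarge the feature table with no demonstrated gain in annotation.

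We will archive the comparison with the processing script, retain lone ions as tentative protonated molecules, and process all leaf extracts with the default prefilter.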